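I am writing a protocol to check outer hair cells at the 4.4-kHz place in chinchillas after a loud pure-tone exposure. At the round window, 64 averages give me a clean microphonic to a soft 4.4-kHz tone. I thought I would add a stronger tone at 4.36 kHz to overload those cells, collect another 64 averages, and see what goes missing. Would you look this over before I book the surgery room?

Move the stronger tone, your suppressor, to 4.4 kHz and lower the soft probe to 2.1 kHz. You will still test the 4.4-kHz place, because the suppressor selects the cells.

Your original pair targets the probe's traveling-wave peak, where neighboring cells produce opposing currents. What goes missing would be some 18 dB smaller than the whole response. With the lower probe, those cells work nearly in step, and the gap narrows to about 8 dB.

For a gap of D dB, keeping your present signal-to-noise ratio takes 2 × 10^(D/10) times the averages. That means about 800 per condition with the wider pair, against 8,000 with yours. The estimates rest on little data, so refine them with pilots at several nearby frequencies.

Use separate speakers, starting at 30 dB SPL for the probe and 55 dB SPL for the suppressor. At 2.1 kHz, subtract the two-tone complex amplitude from the probe-only one. Before exposure, make sure repeats agree within about 5 dB and clear the noise, half their difference, by 6 dB. Afterward, repeat at identical settings and compare any drop with compound action potential threshold shifts.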